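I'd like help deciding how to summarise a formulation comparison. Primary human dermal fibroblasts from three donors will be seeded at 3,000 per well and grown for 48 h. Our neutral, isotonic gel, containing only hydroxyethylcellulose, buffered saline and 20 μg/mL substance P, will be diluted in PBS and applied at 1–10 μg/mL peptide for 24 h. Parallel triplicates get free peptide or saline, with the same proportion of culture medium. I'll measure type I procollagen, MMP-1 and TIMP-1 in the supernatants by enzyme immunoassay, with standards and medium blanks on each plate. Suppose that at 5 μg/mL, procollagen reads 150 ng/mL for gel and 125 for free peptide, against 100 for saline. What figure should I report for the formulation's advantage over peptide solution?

The immunoassay responds to procollagen antigen in the supernatant, so the question is whether gel could add 25 ng/mL without increasing secretion. Membrane damage could release intracellular procollagen, but would need to be substantial to rival a fifth of a day's output. At 5 μg/mL peptide, the gel is diluted fourfold, neutral and isotonic, with no surfactant or preservative. Hydroxyethylcellulose is a nonionic, hydrophilic polymer with little tendency to disrupt membranes, and medium dilution is matched, so leakage is unlikely.

Polymer carried into the assay could also alter recovery. However, it should not cross-react with the antibodies, and residual viscosity would more likely slow binding than inflate readings by 20%. Spiking standard into gel-containing medium would check this easily.

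The figure to report is therefore 20% more supernatant procollagen with gel than with free peptide at 5 μg/mL (150/125 = 1.20, a difference of 25 ng/mL), calculated within each donor and then summarised. The increases over saline, 50% and 25%, belong alongside it, although calling the gel twice as effective would overplay a ratio of small differences. This describes the whole formulation, and attributing the advantage specifically to better peptide delivery would require a peptide-free gel arm.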